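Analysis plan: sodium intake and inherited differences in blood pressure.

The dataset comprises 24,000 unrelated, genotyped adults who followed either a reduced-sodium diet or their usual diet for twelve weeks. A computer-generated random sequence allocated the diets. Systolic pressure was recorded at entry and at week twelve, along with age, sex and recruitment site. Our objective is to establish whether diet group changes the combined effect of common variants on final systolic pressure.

**Choice of test.** Multiplying an interaction score by a measured exposure can mislead when the exposure is a heritable trait whose genetic effects might be modified by the outcome. The product then contains part of the outcome, and the exposure's polygenic score is needed in its place. Here, diet was allocated at random. Neither genotype nor blood pressure can have influenced allocation, so we will use the ordinary product with diet group.

**Procedure.**

1. We will code allocated diet D as 0 or 1 and standardize final pressure Y. Covariates will be entry pressure, age, sex, site and ancestry principal components.
2. We will place 80% of participants in a discovery set and 20% in a target set, preserving the balance between diets.
3. For each variant dosage Gⱼ in discovery, we will fit Y ~ aⱼGⱼ + D + bⱼ(Gⱼ×D) + covariates.
4. We will compute S_add = ΣaⱼGⱼ and S_int = ΣbⱼGⱼ in the target set and standardize both.
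5. We will fit **Y = β₀ + β₁S_add + β₂D + β₃S_int + β₄(S_int×D) + covariates + ε** in the target set.
6. We will test β₄ = 0 at the 0.05 level using heteroskedasticity-robust standard errors, because residual variation in pressure may differ between diets. Any additional outcomes will require correction for multiple testing.

**Checks.** Before analyzing the real outcome, we will simulate pressures on our genotypes, with and without an interaction and with equal and unequal residual variances. This will show whether the test is calibrated and which effect sizes it can detect.

**Interpretation.** A significant β₄ will be read as evidence that assigned diet modifies polygenic effects on pressure. A null result will be judged against the simulated power. Allocation has no genetic basis and fixes the direction, so no exposure score or reverse analysis is required.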